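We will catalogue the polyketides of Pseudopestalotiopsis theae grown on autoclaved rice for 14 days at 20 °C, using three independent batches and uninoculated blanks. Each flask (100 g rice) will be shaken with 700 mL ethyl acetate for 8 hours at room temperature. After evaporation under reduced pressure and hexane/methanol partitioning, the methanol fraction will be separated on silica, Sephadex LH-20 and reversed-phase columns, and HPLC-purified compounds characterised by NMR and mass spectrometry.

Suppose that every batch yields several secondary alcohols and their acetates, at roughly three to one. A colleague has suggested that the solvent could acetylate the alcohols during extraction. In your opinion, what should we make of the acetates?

Ethyl acetate can donate an acetyl group by transesterification, and it is present in enormous excess, so the suggestion is chemically reasonable. The rice blanks cannot test it, because they lack the fungal alcohols, and a reproducible artefact would appear in every batch. The question is whether the reaction is fast enough, since a three-to-one ratio requires about a quarter of each alcohol to be converted.

Secondary alcohols react extremely slowly with this unactivated ester at room temperature unless a strong acid, a strong base or an enzyme is present. A moist rice culture supplies at most mild acidity, evaporation under reduced pressure adds little heat, and ordinary silica chromatography seldom acetylates alcohols appreciably. Chemical conversion over eight hours should give traces at most, far short of 25%.

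Fungal lipases are the more credible route, because some remain active in organic solvents. However, preparative acetylations usually rely on concentrated enzyme, fairly dry solvent and often an activated donor such as vinyl acetate. Here, crude mycelium sits in wet solvent, where water competes for the acetylated enzyme, and the extracted alcohols are diluted into 700 mL. Substantial, similar conversion of several different alcohols is therefore possible but unlikely. By contrast, acetylation using acetyl-CoA is a common tailoring step in fungal polyketide biosynthesis, and readily explains alcohols occurring alongside their acetates.

The acetates are best regarded as genuine metabolites of the fungus under these culture conditions, and can be catalogued with their parent alcohols, with the isolated ratio treated as approximate. If the colleague wants direct confirmation, a small portion of fresh culture can be extracted with acetonitrile and examined promptly by LC-MS against the purified compounds. The acetates should be present there too, and the planned extraction needs no change.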